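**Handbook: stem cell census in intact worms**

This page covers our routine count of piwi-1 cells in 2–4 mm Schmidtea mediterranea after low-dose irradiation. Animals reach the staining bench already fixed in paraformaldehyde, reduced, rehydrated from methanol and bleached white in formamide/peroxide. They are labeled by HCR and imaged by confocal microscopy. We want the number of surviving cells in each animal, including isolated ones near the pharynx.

The worms are already white, which makes a depigmenting reagent look unnecessary. They still need DEEP-Clear S1, because bleaching alone can leave deep survivors too dim to segment.

1. **Soak in S1 for 30 minutes at 37°C.** This is the key step, giving much brighter cells and more uniform interior staining. Do not substitute proteinase K, which deepens labeling but scarcely brightens it, or SDS, which achieves neither. Digesting as well as soaking has no advantage.
2. **Wash in SSCT** (5× SSC, 0.1% Triton X-100) to remove the S1.
3. **Prehybridize for 30 minutes, then hybridize for two hours**, at 37°C throughout, with probes at 10 nM. Leaving them until morning adds no noticeable signal.
4. **Wash at about 23°C in HCR wash buffer, four times for 30 minutes each.** Expect roughly a threefold gain over the standard 37°C washes.
5. **Amplify overnight at room temperature** with both hairpins at 60 nM each. First rinse in SSCT and equilibrate in amplification buffer, so that the polymers grow in the right solution.
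6. **Wash in SSCT for more than an hour** to clear free hairpins. Stabilize the label with ten minutes in 4% paraformaldehyde, quench the fixative with ten in 0.125 M glycine, and wash once more.
7. **Mount in ProLong Glass**, which holds worms still during long scans. Fluoromount-G or 80% glycerol is slightly brighter. Never use Scale S4, because the HCR fluorescence will be lost.
8. **Run no-probe and lethally irradiated controls.** The cool wash lowers stringency, and stray signal could pass for a survivor.
9. **Audit the deepest region.** View single planes, since projections disguise a dark interior. Chart cell intensity by depth at unchanged settings, and compare software counts with your own.

These recommendations rest on one laboratory's assessment of signal quality. For bigger worms or another fixative, test S1 beside digested and untreated animals first.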